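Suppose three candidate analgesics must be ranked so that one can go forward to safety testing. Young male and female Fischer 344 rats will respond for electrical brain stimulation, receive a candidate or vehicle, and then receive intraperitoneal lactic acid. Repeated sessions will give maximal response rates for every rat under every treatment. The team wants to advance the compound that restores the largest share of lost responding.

Let B be the baseline maximal rate, A the rate after acid with vehicle, and D the rate after acid with drug. The share restored is (D − A) / (B − A).

The denominator must comfortably exceed session noise. At 1.8% acid, maximal rate falls in young Fischer 344 females but not males, so the male denominator approaches zero and the ranking becomes noise.

The formula also assumes that B holds steady. At 5.4%, males show the needed drop, but limited evidence suggests females can stay depressed for weeks. Compounds tested later would then face a different baseline.

Concentration must therefore be chosen by its effect, and since results differ between labs, you must measure that effect locally. Give a few stable rats of each sex saline, 0.9% and then 1.8% at 1 ml/kg on separate days. Step upward gradually only if needed, avoiding 5.4% in females. Require each rat's original B before retesting.

If one concentration gives both sexes a similar, partial, reversible drop, rank the compounds using it. Otherwise, try separate concentrations that match B − A, and rank within each sex.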